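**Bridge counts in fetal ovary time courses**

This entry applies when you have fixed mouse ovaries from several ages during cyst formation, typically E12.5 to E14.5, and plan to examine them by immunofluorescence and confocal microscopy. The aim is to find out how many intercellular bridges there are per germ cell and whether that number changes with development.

1. Stain RacGAP, TEX14 and a germ-cell marker together, so that abundance and maturity can be separated.
2. Hide TEX14 and count RacGAP bridges joining germ cells. Requiring TEX14, which accumulates late, loses roughly half at E12.5 but few at E14.5, mimicking increased connectivity.
3. Divide by germ cells in that volume to obtain abundance.
4. Reveal TEX14 and report the fraction of bridges labeled, even partly, as maturity. Measure this at every age, because the expected fractions come from limited evidence.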